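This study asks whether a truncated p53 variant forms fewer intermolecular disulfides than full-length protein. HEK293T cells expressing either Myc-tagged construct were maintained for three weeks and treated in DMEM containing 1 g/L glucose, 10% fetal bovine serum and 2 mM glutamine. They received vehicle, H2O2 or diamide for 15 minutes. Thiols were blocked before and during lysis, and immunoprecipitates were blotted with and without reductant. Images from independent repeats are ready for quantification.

Peroxide-induced p53 complexes can be missed when cells have been grown in high-glucose medium, even if the exposure takes place in buffer. These cells were both maintained and treated at 1 g/L, so that concern does not apply. The standard analysis will proceed on the existing images.

1. We will define complexes as discrete bands above the monomer that disappear on reduction, allowing for the variant's smaller size.
2. We will confirm that diamide produced complexes with full-length p53 in each repeat, showing that trapping and detection worked.
3. Using unsaturated exposures with background subtracted, we will divide complex signal by the sum of complex and monomer signals in each unreduced lane.
4. We will subtract the matching vehicle value to obtain each construct's peroxide response.
5. We will compare constructs within each repeat and report the mean difference with its confidence interval.

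A consistently smaller response in the variant, at similar expression, will be read as reduced complex accumulation under these conditions. The methods section will state the medium composition.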